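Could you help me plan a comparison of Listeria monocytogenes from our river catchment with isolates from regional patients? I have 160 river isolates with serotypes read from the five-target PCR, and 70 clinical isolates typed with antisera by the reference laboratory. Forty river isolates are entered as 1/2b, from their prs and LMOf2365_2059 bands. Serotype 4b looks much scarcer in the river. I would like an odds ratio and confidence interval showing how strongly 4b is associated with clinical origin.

Verify those forty entries first, because they could bias your odds ratio. Their profile also belongs to 4b sequence type 782, which lacks LMOf2365_1900, and to certain 1/2a strains carrying LMOf2365_2059 in the absence of lmo0737. Both live in water. Antisera would recognize that 4b clone in patients while PCR would miss it in the river, exaggerating the association. Retesting by PCR would preserve the error.

1. Mark all forty as provisional, keeping their band results in a separate column.
2. Send them for full O and H serology, which matches the clinical method. O typing reveals hidden 4b, and H typing reveals hidden 1/2a. Genome sequencing followed by core-genome clustering with serotyped references also works.
3. Divide the number reassigned by the number independently checked. No general error rate is known, so you need your own.
4. Recount, then calculate the odds ratio as (clinical 4b × river non-4b) / (clinical non-4b × river 4b). Obtain the interval from an exact test.

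If some remain unverified, calculate the result with all of them counted as 4b and again with none.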